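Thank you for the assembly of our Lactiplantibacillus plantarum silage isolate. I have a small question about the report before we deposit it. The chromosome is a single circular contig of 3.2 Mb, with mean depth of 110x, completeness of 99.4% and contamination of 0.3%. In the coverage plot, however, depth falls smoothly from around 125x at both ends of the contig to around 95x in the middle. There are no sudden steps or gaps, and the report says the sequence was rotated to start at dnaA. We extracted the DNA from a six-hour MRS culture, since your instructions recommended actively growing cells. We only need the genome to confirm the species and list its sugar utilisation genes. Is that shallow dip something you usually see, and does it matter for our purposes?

Yes, that dip is normal for DNA from actively growing bacteria, and it doesn't affect either of your aims.

Replication starts at the origin, next to dnaA, and proceeds in both directions to the terminus on the opposite side of the chromosome. In a six-hour culture, many cells are partway through this process, so they contain more copies of the DNA near the origin. Because your circular sequence starts at dnaA, both ends of the plot are beside the origin and the middle is near the terminus. Your ratio of about 1.3 is unremarkable, and 95x is ample for a reliable sequence. An assembly error would typically produce an abrupt step or gap.

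You can go ahead with the assembly as it is:

1. Confirm the species by average nucleotide identity against the type strain, expecting more than 95 to 96%. This separates L. plantarum from L. pentosus and L. paraplantarum, which 16S cannot do reliably.

2. List the sugar genes from the annotation, using dbCAN for carbohydrate-active enzymes and KEGG for transporters and pathways. Include any plasmid contigs, since these can carry sugar utilisation genes too.

3. Deposit the chromosome as circular, with any plasmids and the raw reads, and report the mean coverage as 110x.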